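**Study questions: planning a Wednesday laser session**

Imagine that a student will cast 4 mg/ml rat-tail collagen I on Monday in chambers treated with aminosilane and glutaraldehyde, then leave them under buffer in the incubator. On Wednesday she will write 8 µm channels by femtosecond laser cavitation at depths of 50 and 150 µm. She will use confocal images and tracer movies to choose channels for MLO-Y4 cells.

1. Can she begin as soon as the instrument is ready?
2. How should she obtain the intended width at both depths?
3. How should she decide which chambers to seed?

**Answer 1.** The gels will be two days old on Wednesday, so she can begin at once. Trouble arises when this collagen is written directly after thermal gelation, because cell-sized lumens then close as their bubbles collapse. A hydrated gel that has stood for 24 hours keeps its channels. Her Monday casting already satisfies that requirement, and she has no reason to add another day or run a comparison of gel ages.

**Answer 2.** She should carry out an ordinary dose calibration in an unused part of one of Monday's gels. A suitable arrangement delivers 1.2–1.4 W of 800 nm light through a 40× water objective of 0.8 NA. For the 50 µm plane, she starts a little above 2 × 10⁵ J/cm², the approximate cavitation threshold, where lumens of 8–10 µm are expected. Beneath that threshold, the tracks are at most about a micrometre wide.

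She writes a short series of doses, measures the widths once the bubbles have dispersed, and picks the setting closest to 8 µm. She then repeats the series at 150 µm, since the shallow setting would give a narrower horizontal channel there. Finally, she writes each plane with its own setting. Holding to 8 µm keeps these cells in single file, whereas 12 µm would admit several together.

**Answer 3.** She first waits until the finished channels are free of bubbles. Next, she follows each lumen along its length by confocal reflectance. She then introduces fluorescent beads of about 0.5 µm and watches for passage to the outlet, doing so before adding cells because they would block the flow of beads. Chambers with continuous, bead-carrying channels are ready, and she should go ahead and seed them.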